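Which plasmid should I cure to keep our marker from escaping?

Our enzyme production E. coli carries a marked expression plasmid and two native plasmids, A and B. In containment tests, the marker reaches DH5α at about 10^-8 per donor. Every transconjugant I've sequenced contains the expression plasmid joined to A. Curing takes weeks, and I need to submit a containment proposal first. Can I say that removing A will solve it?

Not yet, because DH5α could be hiding a route through B. Rare transfers can yield different products in different recipients, even recA⁻ ones. Evidence is slim and varies between labs, so check by mating identical donor cultures with counterselectable DH5α, HB101 and a non-K-12 strain. Type 20–30 colonies each for the marker and every replicon. Transform each product into one plasmid-free host, then re-mate into common and original recipients. A big increase suggests that products form rarely but spread easily, so 10^-8 understates onward transfer. Choose what to cure afterward, and retest.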